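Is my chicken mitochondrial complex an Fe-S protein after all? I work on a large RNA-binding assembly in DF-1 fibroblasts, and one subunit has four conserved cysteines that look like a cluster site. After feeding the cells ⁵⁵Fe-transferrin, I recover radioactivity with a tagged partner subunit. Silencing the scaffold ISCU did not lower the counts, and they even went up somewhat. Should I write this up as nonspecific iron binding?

Not yet, because a real cluster can give that result. Losing the scaffold triggers iron import, and the excess probably forms mitochondrial aggregates that sediment with your resin. Silence the cysteine-bearing subunit instead, along with any other cluster ligators, which should leave iron regulation alone. Provided lysate ⁵⁵Fe per milligram stays similar, look for counts per input protein to fall toward those of an unrelated mitochondrial bait. Blot to see whether the assembly survives. Laboratories disagree about this artifact, so check whether ISCU silencing raises lysate iron and control-resin counts in your fibroblasts.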